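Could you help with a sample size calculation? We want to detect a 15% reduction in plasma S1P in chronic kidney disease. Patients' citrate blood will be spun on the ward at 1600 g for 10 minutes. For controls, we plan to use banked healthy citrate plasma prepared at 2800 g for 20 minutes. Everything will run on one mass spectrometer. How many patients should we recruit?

Settle the control baseline first, because processing could mimic much of your target difference. Although harder spinning sounds cleaner, the bank's protocol can raise S1P slightly, possibly through leakage from tightly packed erythrocytes. Recruiting more patients would not remove that bias.

1. Count platelets in fresh plasma from each protocol. Removal varies by laboratory for reasons still unknown. Only if both are depleted should you expect the ward to read lower, with 0.9 as a placeholder guess.
2. Split fresh healthy blood between the protocols, since findings elsewhere conflict. Obtain F = exp(mean(ln(ward/bank))) and its confidence interval. Check patients separately, particularly if they are anaemic.
3. Match the citrate dilution corrections. Your expected control mean is then M = F × bank mean, and your target difference is d = 0.15 × M.
4. For 80% power at two-sided 5% significance, recruit about 16 × (SD/d)² per group, using the SD expected under the ward protocol.

That formula ignores uncertainty in F. If you can, avoid the conversion by collecting new controls on the ward.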